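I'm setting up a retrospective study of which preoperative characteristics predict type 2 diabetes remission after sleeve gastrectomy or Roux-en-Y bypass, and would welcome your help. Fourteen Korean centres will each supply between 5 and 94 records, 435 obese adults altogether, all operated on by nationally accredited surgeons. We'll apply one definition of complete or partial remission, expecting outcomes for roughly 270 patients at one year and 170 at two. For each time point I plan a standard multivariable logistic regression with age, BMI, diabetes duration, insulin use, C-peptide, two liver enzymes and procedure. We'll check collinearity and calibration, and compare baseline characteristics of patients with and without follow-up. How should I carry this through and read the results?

I start with what ordinary logistic regression was built for: independent observations, with enough of both outcomes to support the coefficients. These patients share hospitals, so I wonder first about independence. Variance inflation depends on both the outcome and the predictor clustering by centre. With a common remission definition and accredited surgeons, I'd expect modest residual outcome correlation. As a rough illustration, an effective cluster size of 35, an outcome correlation of 0.03 and a predictor correlation of 0.1 would widen standard errors by about 5%. That would affect only borderline findings for characteristics such as age or duration, which vary widely within each hospital. Procedure is more exposed, since centres may favour one operation.

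Next I count outcomes. If roughly a third of patients fall in the smaller outcome group, I have about 90 at one year and 57 at two for eight coefficients. That is workable for strong associations, though the two-year estimates will be less precise and calibration in the same data will look optimistic.

I also wonder about the patients who are missing. Those operated on too recently should introduce little bias, whereas attendance that depends on remission could distort the remission rate. To distort odds ratios substantially, that dependence would generally also have to vary with the predictors. Your baseline comparison is useful, although it cannot exclude this.

I'd go ahead with the planned models. Keep the eight predictors prespecified and continuous where possible, report adjusted odds ratios with confidence intervals, and bootstrap the calibration and discrimination. Add a centre random intercept as a sensitivity check, which I expect to change little. Shorter diabetes duration, no insulin use and higher C-peptide are the likeliest predictors of remission. I'd read them as prognostic associations among followed Korean patients, without treating the procedure coefficient as causal or lost significance at two years as a vanished effect.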